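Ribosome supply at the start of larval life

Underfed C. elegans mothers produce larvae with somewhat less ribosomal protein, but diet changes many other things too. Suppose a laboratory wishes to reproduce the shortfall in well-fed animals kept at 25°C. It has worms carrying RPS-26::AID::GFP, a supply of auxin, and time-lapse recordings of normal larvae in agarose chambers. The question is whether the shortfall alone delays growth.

Success depends first on the promoter expressing TIR1. Although any germline promoter might seem adequate, *gld-1p* fails to lower hatchling RPS-26 even with 1 mM auxin. The appropriate choice is *sun-1p*, which operates in early embryos as well as the germline. Treat mothers with 250 µM IAA for 24 hours beginning at L4, and refine the concentration only afterward. The resulting deficit is modest, around 10-15%, yet it slows growth until it is made up during L1. Support for this ranking is narrow, so verify depletion by measuring fluorescence at hatching.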